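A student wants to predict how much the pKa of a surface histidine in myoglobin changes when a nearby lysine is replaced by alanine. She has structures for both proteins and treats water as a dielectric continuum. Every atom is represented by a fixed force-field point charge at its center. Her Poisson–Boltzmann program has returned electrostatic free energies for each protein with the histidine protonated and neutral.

Start from how a continuum responds to a solute. By Gauss's law, the total polarization charge on a dielectric boundary is set by the charge enclosed. A quantum-mechanical electron density has tails beyond that boundary, so the enclosed charge differs from the formal charge. This is why unfitted quantum calculations of amino acid pKa with UAKS cavities can benefit from D-PCM with escaped-charge compensation.

Here the charges are points at atomic centers, all inside the boundary. The escaped charge is exactly zero, and the ordinary Poisson–Boltzmann treatment applies.

For each protein, define D = G(neutral histidine) − G(protonated histidine), using the electrostatic energies. The full deprotonation free energy is D + C, where C contains bond breaking and proton solvation. Since the same group ionizes in both proteins, C is taken to be unchanged and cancels on subtraction. Dividing by RT ln 10 gives, at 298 K and in kcal/mol:

ΔpKa = [D(mutant) − D(wild type)]/1.364.

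She should use matching grids, radii and dielectric constants throughout. Removing a neighboring positive charge should stabilize protonated histidine and raise its pKa.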